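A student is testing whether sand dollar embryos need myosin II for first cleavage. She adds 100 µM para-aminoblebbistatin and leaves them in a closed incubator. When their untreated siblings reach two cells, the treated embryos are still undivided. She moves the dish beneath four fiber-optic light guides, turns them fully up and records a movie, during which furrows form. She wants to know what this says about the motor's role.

**Does the movie show that cleavage can proceed without myosin II?**

No. That reading assumes the inhibitor kept working during filming. Despite its reputation for photostability, its block in purple sea urchin embryos can be released by 5–7 minutes of intense white light, with no washout. Furrowing starts promptly and can complete division. Her lamps may have restored myosin activity.

**How should she repeat the experiment?**

She should split a treated culture and keep both halves dark until solvent controls divide. She should then illuminate one half at full brightness for 5–7 minutes, checking that temperatures stay matched. After allowing time for cleavage, she should fix both in dim light and count furrows and completed divisions separately. The dark half answers her question about myosin.

**What could she conclude if only the illuminated half cleaves?**

She could conclude that the drug blocks cleavage and that her filming conditions undo the block. This check matters because the evidence for release is qualitative and limited to one species. It would not prove that light chemically inactivates the drug.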